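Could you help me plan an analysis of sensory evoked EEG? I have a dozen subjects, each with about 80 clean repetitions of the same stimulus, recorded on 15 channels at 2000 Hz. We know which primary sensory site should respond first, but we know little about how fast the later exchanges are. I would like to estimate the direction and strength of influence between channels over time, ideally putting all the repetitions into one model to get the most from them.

Your 2000 Hz sampling rate is what stands out. Even short delays take many lags at that rate, and every lag adds room for spurious connections. The General Linear Kalman Filter suits your question, but when fitted jointly to all trials with customary settings, it adapts quickly, overfits and can miss the driver. Fit each trial separately and average the connectivity, accepting somewhat later peaks.

1. Set the order to the longest plausible delay times the sampling rate, so 4 ms needs eight lags. If information criteria disagree, lean slightly high.

2. Start both adaptation constants, for noise covariance updating and coefficient drift, at 0.02–0.05.

3. Run the filter through each epoch on its own. Eighty is ample, since the benefit tends to flatten after roughly twenty.

4. Transform the lag-r coefficient matrices into A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/Fs), with Fs = 2000. Calculate squared partial directed coherence from j to k as |A_kj|² / Σ_m |A_km|². Average it over trials and your frequency band.

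5. Test the network itself, because a wrong network can fit the signals very well. Sum each channel's outflow to the others. At the primary site's peak, subtract the strongest competitor's outflow from its own, and bootstrap that difference across subjects. The 95% interval should lie above zero.

6. Separately compare peak latency with physiology, and expected targets with control electrodes equally far from the source.

7. Repeat with nearby orders and constants. The evidence for these values is narrow, so treat them as starting points.

If you later establish the timescales and need sharper timing, joint fitting becomes reasonable. Downsample to about 500 Hz with antialiasing, reduce the order proportionally, and use constants of 0.02–0.05. Changing the order alone is unlikely to help, and excessive downsampling loses brief interactions. Keeping the full rate with constants near 0.001 is less tested and gives up the speed advantage.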